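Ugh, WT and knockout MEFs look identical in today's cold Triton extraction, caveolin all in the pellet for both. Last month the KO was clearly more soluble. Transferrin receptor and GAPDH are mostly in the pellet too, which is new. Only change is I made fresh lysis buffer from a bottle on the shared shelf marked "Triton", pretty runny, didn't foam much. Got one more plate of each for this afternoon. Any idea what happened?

My best bet is that the bottle holds diluted Triton. Neat X-100 is syrupy, and GAPDH in the pellet means the cells barely lysed, so today's result says nothing about your knockout.

Before using the last plates:

- Remake the buffer at 1% from neat Triton X-100 or a trusted 10% stock. Dissolve it fully, chill it, and check that a shaken aliquot foams.
- Test both buffers on any spare cells. Good buffer should leave only nuclei and debris within minutes. If in doubt, borrow proven buffer or wait until tomorrow.

Extract for 30 minutes on ice at last month's volume per plate. Trust the caveolin comparison only if GAPDH and transferrin receptor are soluble again. If you have any unboiled pellets left, re-extract those as a backup.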